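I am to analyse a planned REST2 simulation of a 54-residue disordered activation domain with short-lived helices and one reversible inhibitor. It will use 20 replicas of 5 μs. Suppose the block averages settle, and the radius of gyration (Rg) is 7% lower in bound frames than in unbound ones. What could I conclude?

I would be contrasting what a selector took with what it left. Those can differ without the taken group differing from an undisturbed population. The inhibitor probably retains compact conformers, leaving a poorly sampled, extended remainder, so "7% compaction" might describe only an inflated reference.

Stable averages wouldn't protect me. Unbound frames can still sit about 1 Å above a separate apo (ligand-free) run, which could cover much or all of this difference, depending on the chain's size. I could say that the two sets differ, but the inhibitor's effect would remain undetermined.

To determine it, I need an apo run matched in force field, box, ladder and length. If bound Rg agrees with it within combined blocking errors, I will report no detectable size change. I will then compare their joint Rg–helicity distributions, where enrichment of compact helical states can show up despite equal means.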